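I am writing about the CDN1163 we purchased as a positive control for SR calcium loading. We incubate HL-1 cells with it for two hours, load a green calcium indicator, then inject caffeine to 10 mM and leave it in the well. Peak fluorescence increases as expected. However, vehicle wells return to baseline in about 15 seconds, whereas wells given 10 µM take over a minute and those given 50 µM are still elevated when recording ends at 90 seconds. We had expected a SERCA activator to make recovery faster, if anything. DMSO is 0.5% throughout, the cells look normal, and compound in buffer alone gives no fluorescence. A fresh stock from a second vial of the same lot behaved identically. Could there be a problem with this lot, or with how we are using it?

The lot is probably fine, and the likeliest cause is CDN1163 itself. In HL-1 cells, a two-hour incubation can raise the peak and also slow decay dose-dependently, tenfold or more at high doses. Caffeine left in the well holds ryanodine receptors open, so recovery mainly reflects extrusion by the sodium/calcium exchanger rather than SERCA uptake. CDN1163 may slow the exchanger, though decay alone cannot prove that.

A larger store and dye saturation could contribute. Compare decay over the same unsaturated fluorescence range in your existing traces. If treated cells are still slower, extra loading alone is unlikely to explain it. Add ionomycin with high calcium to spare wells. If your caffeine peaks approach that maximum, switch to a lower-affinity dye such as Fluo-5F.

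Next, try 1, 3 and 10 µM, keeping the lowest dose that raises the peak. Record for three minutes and measure half-decay in every well. Score peak minus baseline against vehicle rather than CDN1163, since slow clearance may inflate its peak. To see faster uptake, measure spontaneous or paced transients without caffeine.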